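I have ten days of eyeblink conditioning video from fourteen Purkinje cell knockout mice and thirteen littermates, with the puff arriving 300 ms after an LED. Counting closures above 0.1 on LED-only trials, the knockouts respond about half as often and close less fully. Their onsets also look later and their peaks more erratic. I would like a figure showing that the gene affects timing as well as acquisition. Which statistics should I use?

First find out whether weak acquisition explains the timing. Small random lid movements clear 0.1 too, and they will be a bigger fraction of your knockouts' detections. That alone can produce late onsets and erratic peaks.

Using stable-baseline trials, plot amplitude against latency for each genotype. Look for big blinks peaking near 300 ms above a carpet of little ones. Day one and stimulus-free stretches will show you what that carpet looks like.

Most importantly, make this your headline model, run for onset and peak in turn:

`latency ~ genotype + amplitude + factor(day) + (1|mouse) + (1|mouse:day)`

Use per-trial amplitude without subtracting mouse or genotype means. If the genotypes hardly share any sizes, the adjustment is unreliable.

Next, while blind to genotype, pick a threshold above the carpet and refit. Compare each mouse's latency SD divided by its mean at both thresholds, because adjusting means leaves the excess scatter.

Claim a timing deficit if it holds among large blinks of comparable size. Include the model without amplitude, since adjustment could obscure a gene effect on both features.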